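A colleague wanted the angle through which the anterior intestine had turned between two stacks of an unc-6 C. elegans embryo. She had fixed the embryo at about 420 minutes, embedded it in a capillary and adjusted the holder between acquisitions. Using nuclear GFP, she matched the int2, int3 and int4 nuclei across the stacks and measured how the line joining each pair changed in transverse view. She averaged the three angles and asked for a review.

The approach is sound. Nuclear positions become unreliable when they are used to infer how living intestinal cells have rearranged. During development, nuclei can reach dorsal and ventral positions while their cells stay left and right, which conceals failed ring rotation in unc-6 mutants. Measuring that process takes membrane labels and a comparison of both cell boundaries with the embryo's midlines.

This embryo, however, was fixed before either stack was taken. Its nuclei could not migrate within their cells between acquisitions, and its cells could not move around the gut. The only turn was that of the whole specimen in its holder. Nuclei and membranes therefore went through the same angle, and bright nuclear centres are convenient landmarks for measuring it.

She should finish with the ordinary registration checks, confirming that the three pairs give similar angles and that applying the rotation, with any sideways shift, brings the other nuclei into alignment. She can then use her average as planned. There is no reason to add a membrane reporter.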